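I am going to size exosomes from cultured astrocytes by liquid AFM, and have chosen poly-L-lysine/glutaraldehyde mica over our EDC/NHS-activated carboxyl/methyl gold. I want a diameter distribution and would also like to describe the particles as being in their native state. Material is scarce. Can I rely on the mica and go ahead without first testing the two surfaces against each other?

Yes, go ahead with mica for sizing. It is the right default, and the comparison is for people who want to keep another surface. At least some exosomes stand taller and attach more abundantly on it. On the gold their diameter is about half as large even after volume correction, and further from the electron microscopy value.

Use freshly cleaved mica, with 100–200 µL of 0.01% (w/v) poly-L-lysine followed by 100–200 µL of 0.2% glutaraldehyde. You then need just 15 µL of exosomes. Allow half an hour per layer and rinse each with PBS at pH 7.2. Without letting the sample dry, image in tapping mode within 24 hours; a 0.12 N/m cantilever is suitable. Take (D²H)^(1/3) as your estimate of diameter in suspension, with H the height and D the tip-corrected width halfway up.

The native-state claim goes too far. Expect heights near two-thirds of widths, and whether membranes and stiffness survive unchanged remains an open question. Use the mica, report volume-equivalent diameters, and leave out the word "native".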